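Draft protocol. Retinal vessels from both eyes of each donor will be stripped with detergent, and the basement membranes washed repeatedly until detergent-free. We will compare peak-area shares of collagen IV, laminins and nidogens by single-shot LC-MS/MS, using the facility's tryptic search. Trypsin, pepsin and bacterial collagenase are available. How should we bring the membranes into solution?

Comments. Detergent carryover is the usual concern, but your washes deal with it.

The harder matter is that a useful treatment also attacks something you want to measure. Such treatments get rejected too readily, because a readout may depend on just one sturdy part. Fluorescent lactate sensors in fly brains retain genotype differences after brief fixation, possibly because their shape is preserved.

Here collagenase cuts up the helix, but probably frees resistant NC1 domains that give strong peptides. Shunning it risks incomplete dissolution for no good reason. Collagen IV remains a leading component of the whole digest, at roughly 13–21% of matrix peak area.

1. Suspend the membranes in 150 µL of PBS, add 50 µL of collagenase at 1,000 U/mL, and incubate for 24 hours at 37°C.
2. Reduce, alkylate and digest overnight with trypsin in the same tube.
3. Confirm by centrifugation and microscopy that nothing insoluble remains.
4. Desalt everything and inject 2 µg in triplicate.
5. Run the ordinary search, and check that collagen IV is prominent, with α1:α2 near 2:1.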